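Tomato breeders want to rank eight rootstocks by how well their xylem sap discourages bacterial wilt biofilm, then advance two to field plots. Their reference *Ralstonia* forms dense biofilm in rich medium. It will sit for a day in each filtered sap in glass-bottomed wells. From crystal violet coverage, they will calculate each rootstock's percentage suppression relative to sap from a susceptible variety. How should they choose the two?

Start from what produces a reading. Stained coverage is approximately the area of attached bacteria plus background, so corrected coverage is C = inoculated coverage − matching cell-free blank. Suppression is then 100 × (1 − C in rootstock sap / C in susceptible sap).

This ratio needs a substantial denominator. Yet *Ralstonia* in still tomato sap can leave only microcolonies on bare glass, however well it performs in rich medium. With both terms near zero, noise could choose the winners.

It follows that the susceptible sap must be checked first, alongside rich medium and with growth measured. If biofilm is ample, keep bare wells. Otherwise, compare bare glass with glass coated in carboxymethyl cellulose–dopamine. Apply the conjugate overnight at 37°C, at 20 mg/mL in water with 20 µL of 1 M NaOH per mL, then rinse three times with water. Blank both surfaces, since any dye in the coating would distort the ratio.

The roughly sixfold gain is established for only one strain. If corrected coverage rises for theirs, rank all eight saps on coated glass. If not, postpone selection and examine nutrients, time and flow.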